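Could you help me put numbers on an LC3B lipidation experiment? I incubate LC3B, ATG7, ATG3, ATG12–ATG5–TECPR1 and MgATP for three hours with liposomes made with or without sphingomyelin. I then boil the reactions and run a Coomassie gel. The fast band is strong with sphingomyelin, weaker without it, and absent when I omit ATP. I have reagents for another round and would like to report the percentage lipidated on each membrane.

Use that round to separate membranes from soluble protein before boiling. ATG7 and ATP produce soluble AMPylated LC3B, which can run alongside LC3B-II. Your weaker band could therefore contain little or no lipidated protein. Omitting ATP eliminates both species, so that lane cannot distinguish them.

1. Preclear the protein stocks by centrifugation. Repeat both conditions with matching no-ATG3 controls, which allow AMPylation but prevent conjugation. Include no-ATP and no-liposome tubes too.
2. Before adding any detergent, spin at about 180,000 × g for 30 minutes.
3. Promptly remove all the supernatant. Bring it and the pellet to identical volumes in sample buffer, then load equal amounts by volume.
4. Using background-subtracted bands in the linear range, calculate percent lipidated = 100 × fast pellet band / all LC3B bands in both fractions.

The fast supernatant band counts only in the denominator. Its persistence without ATG3 points to AMPylation, while the control pellets reveal background sticking. Finally, check with a fluorescent lipid tracer that both membrane types sediment well, since poor recovery would understate lipidation.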